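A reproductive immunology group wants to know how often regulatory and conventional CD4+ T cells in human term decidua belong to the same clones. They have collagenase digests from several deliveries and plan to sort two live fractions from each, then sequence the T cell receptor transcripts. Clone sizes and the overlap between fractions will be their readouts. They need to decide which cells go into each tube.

A clone can be counted only if its cells pass a gate. If it contains n cells, each admitted with probability r, its expected contribution is n × r. Relative clone sizes therefore survive sorting only when r is similar across clones.

In blood, Tregs are mostly CD127-low, so CD25/CD127 gating remains appropriate. In decidua, some express CD127. If a fraction f of a clone's CD25-high cells does so, excluding them multiplies its contribution by 1 − f. We need another discriminator, and CD26 serves because it is low on Tregs and present on most conventional cells.

The same argument governs the other tube. PD-1 rises on both decidual lineages, and PD-1-high FOXP3-negative cells are probably expanded conventional effectors, although that reading rests on expression data. Demanding a resting phenotype would lower r for the very clones of interest.

The procedure follows from this.

1. Plot CD25 against CD26 within live CD4+ T cells.
2. Define Tregs as CD25-high CD26-low.
3. Define conventional cells as CD25-low/intermediate, with a gap between gates to limit mixing. Exclude nothing from either by CD127, PD-1 or TIGIT.
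4. Surface-stain an identically digested aliquot, then fix it and stain FOXP3 and Helios.
5. Let D be all double-positive CD4+ cells, G all cells in a candidate Treg gate, and B the double-positive cells in that gate. Purity is B/G, and recovery is B/D.
6. Choose boundaries using both ratios across several donors, sort, and restain a sample of each fraction.

Expect enrichment, with perhaps a fifth of the Treg tube not being double-positive. Some apparent clone sharing may therefore be contamination. Since experience with these markers differs among laboratories, calculate both ratios for the CD127 gate too, and confirm that CD26 helps in your digests.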